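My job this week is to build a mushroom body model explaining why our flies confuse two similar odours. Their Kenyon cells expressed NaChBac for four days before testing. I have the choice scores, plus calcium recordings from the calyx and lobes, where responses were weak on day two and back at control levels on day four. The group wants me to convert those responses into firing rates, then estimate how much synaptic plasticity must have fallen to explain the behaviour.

The plasticity estimate will depend on the firing rates I feed in, and these recordings cannot supply them. Dendritic and axonal calcium can rebound while Kenyon cells remain almost unable to spike. Local compensation is the likely reason, though that is an inference. If I assume normal firing, the model will blame synapses for a deficit that missing spikes could explain.

Before fitting anything, I will request in vivo whole-cell recordings on day four, from roughly ten somata each in expressing flies and identically induced controls. We should hold around −60 mV and give one-second pulses from −40 to +100 pA, 10 pA apart. I will tally brief spikes at each current, log plateaus longer than 100 ms separately, and compare input resistance to check for leak. Those curves will set my model cells' excitability.

Without a rig, I would use odour responses averaged across all somata, unthresholded, as a qualitative check only. If firing is suppressed, I will first ask whether that alone reproduces the confusion.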